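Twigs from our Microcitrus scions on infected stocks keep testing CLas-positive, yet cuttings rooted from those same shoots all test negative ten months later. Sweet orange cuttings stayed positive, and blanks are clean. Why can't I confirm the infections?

Most likely your Microcitrus supports CLas poorly, and the twigs contain bacteria or residual DNA continually supplied by the stock. Rooting cuts off that supply. Alternatively, only uninfected cuttings survived, or their titre is below detection.

1. Check your rooting losses. Heavy losses suggest survivor bias, so next time test each cutting's base and track its fate.
2. Retest midribs, bark and fibrous roots separately, including a plant control and a CLas spike to reveal inhibition. Dilute inhibited extracts tenfold.
3. Graft positive twig pieces onto healthy sweet orange and test at six, twelve and ideally 24 months. Transmission confirms live bacteria, although failure is inconclusive. A DNase-treated 16S RNA assay gives quicker supporting evidence.
4. Last, cut the scions to 5 cm above the union and test new leaves after a month, since regrowth draws bacteria upward.

Keep lines whose leaves, regrowth and graft recipients stay negative while controls turn positive, however strong the twig signal, and keep monitoring them. If twigs transmit but cuttings stay negative, the infection probably depends on the stock, which suggests useful resistance.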